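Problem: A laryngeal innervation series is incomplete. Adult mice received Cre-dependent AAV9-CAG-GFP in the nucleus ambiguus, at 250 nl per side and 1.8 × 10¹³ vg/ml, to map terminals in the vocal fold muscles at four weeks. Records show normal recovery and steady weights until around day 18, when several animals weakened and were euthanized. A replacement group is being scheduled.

Suspect the viral dose. This timing fits the delayed toxicity reported for AAV in the ventrolateral medulla, so refining surgery alone is unlikely to help. Dilute one part stock with nine parts cold sterile PBS, reaching 1.8 × 10¹² vg/ml. Deliver just 50 nl at each of three points along one nucleus, and recover signal by immunostaining. The mechanism is unknown and these amounts come from cardiac tracing, so verify tolerance and laryngeal labeling in a few mice over four weeks, with daily examinations and predetermined humane endpoints.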